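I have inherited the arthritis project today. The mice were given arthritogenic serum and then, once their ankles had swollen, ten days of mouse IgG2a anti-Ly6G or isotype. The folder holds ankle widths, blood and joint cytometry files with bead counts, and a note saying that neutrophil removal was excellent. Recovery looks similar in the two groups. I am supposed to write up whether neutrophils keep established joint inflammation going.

The note tells me what disappeared, but did anything increase? This antibody format can raise monocytes in blood and inflamed skin. That evidence is slim and may not extend to joints, so I need to look. Extra monocytes might keep an ankle swollen and conceal a benefit.

Ly6G will be masked, so I'll regate the live CD45+ CD11b+ cells using Ly6C, Siglec-F and, for blood, CD115. Frequencies won't help, because removing neutrophils enlarges every other share. I need cells per microliter and per joint, expressed as ratios to the arthritic isotype group with confidence intervals.

If neutrophils stayed low and both monocyte ratios sit tightly around one, I can start writing. If monocytes climbed, I'll request another cohort with rat 1A8 and its own isotype. It depletes less well, so I must confirm that joint neutrophils really fall and that monocytes really hold steady. Failing that, I need an independent approach with identical checks. Unchanged recovery under a regimen that passes would let me argue against a neutrophil role.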